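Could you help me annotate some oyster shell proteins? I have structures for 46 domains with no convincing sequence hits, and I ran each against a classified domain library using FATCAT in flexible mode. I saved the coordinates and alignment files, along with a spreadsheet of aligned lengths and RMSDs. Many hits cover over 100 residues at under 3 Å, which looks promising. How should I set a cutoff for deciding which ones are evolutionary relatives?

Recalculate the RMSD column before setting any cutoff. Flexible mode moves fragments independently, and unrelated proteins share enough short motifs to fit well after such bending. The twist penalty does not prevent this.

Keep each hit's N residue matches, but retrieve their Cα positions from your original files. Center both sets and fit a single least-squares rotation R, with outlier rejection off. Then calculate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), where aᵢ and bᵢ are the centered positions. Values should generally rise, especially where similar pieces are arranged differently.

Process labeled library pairs identically and score them as s = RMSD − mN. Choose m and an upper cutoff to reject the most unrelated pairs while retaining, say, 90% of homologs, then apply both to your oyster hits.

The size of the benefit is uncertain, so compare both RMSD versions on held-out superfamilies at equal sensitivity, keeping hard decoys separate from random pairs. Inspect apparent hinge cases before rejecting them, and seek further evidence for accepted hits, since unrelated proteins can share a fold.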